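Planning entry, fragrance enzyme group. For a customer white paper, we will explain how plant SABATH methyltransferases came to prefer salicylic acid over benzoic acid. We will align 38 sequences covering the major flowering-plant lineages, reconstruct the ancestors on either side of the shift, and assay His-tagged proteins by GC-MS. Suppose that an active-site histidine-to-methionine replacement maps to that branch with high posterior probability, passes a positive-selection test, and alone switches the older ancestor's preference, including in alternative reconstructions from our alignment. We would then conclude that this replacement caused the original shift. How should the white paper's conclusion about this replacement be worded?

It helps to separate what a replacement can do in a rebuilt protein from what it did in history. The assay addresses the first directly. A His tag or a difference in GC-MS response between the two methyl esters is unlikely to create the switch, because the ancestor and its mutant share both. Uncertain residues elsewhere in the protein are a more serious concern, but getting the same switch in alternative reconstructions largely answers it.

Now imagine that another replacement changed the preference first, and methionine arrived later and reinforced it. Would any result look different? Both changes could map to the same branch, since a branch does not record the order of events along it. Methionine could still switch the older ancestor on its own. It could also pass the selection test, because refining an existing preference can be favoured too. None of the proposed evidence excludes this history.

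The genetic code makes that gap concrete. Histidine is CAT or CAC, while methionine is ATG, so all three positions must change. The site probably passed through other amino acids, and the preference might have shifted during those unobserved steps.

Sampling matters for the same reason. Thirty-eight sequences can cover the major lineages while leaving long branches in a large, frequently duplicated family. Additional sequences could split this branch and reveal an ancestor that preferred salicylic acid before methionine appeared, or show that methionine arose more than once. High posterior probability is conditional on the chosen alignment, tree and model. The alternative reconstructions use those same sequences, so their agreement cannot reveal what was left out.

What if methionine did arise separately in several descendant groups, and the 38 sequences happen to come mostly from those groups? Reconstruction would favour one early gain over several late ones, and could do so with high confidence. The mutant would still switch preference, because its chemistry does not depend on its date. Yet the replacement would have contributed nothing to the original shift, having appeared only afterwards. A residue this useful is just the kind that selection could find repeatedly, so even calling it a contributor assumes a placement that has not been tested.

Nothing in hand says whether this happened. It would show up in a much denser alignment, as early-branching descendants lacking methionine while separate nested clades carry it.

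Word the conclusion as sufficiency only: "A histidine-to-methionine replacement is sufficient to switch our reconstructed ancestor's preference from benzoic to salicylic acid. With 38 sequences, later independent gains could be mistaken for one ancient change, so it may not have occurred during the original shift." Make no historical claim unless much denser sampling keeps it on that branch.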